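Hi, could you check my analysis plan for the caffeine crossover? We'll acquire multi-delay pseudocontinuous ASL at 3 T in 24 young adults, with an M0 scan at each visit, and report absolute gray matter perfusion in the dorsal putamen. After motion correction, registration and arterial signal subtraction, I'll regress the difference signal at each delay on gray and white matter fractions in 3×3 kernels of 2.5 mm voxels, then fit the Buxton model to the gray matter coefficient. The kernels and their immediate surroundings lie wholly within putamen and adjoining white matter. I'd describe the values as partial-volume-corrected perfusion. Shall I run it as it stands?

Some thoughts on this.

What does the regression assume? It treats gray and white matter signals as locally constant. Your kernel is 7.5 mm across, so it will smooth some real variation. I can accept that for a regional putamen value.

Is a tissue missing from the model? Cerebrospinal fluid would complicate calibration, and nearby cortex could contribute a different gray matter signal. But your kernels and their surroundings contain only putamen and white matter. That makes both concerns small, including nearby signal spread by blurring.

Is the order of operations valid? The difference signal adds linearly across tissues at each delay. So I can separate the tissues first and fit the nonlinear kinetics afterward. That also lets gray matter have its own arrival time. What if a kernel contains almost no white matter? Its white matter coefficient becomes poorly determined. The gray matter coefficient remains well constrained, and that is the one you use.

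Could caffeine create a false flow change? It constricts vessels and can delay arrival. Multiple delays let you estimate that shift. Arterial subtraction deals with label still in larger vessels. Changes in blood velocity might alter labeling efficiency a little, but I expect that to be small beside caffeine's effect on perfusion. An M0 at each visit handles changes in scanner scaling.

Are the tissue fractions good enough? Deep gray matter has less T1 contrast than cortex, so segmentation is imperfect. That can shift absolute values somewhat. The putamen is still reasonably well defined in young adults, and much of this error should be shared across a person's visits. I regard it as an ordinary limit of the method.

Does anything here undermine the label you propose? I find nothing that does, and I am reasonably sure of that. Go ahead as planned, and describe the values as partial-volume-corrected gray matter perfusion.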